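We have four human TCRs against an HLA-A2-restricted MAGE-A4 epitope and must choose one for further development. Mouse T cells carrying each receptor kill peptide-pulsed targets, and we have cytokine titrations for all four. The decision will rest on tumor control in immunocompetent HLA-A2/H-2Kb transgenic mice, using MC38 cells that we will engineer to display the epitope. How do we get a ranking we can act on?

Tumor control reflects both the receptor and what the tumor displays. If the display is unrecognizable, every receptor looks useless, so derive the target from what recognition requires.

Mouse CD8 must engage, which calls for HLA-A2 α1 and α2 joined to H-2Kb α3. The epitope must reach the groove, and mouse cells may not deliver it from full-length antigen, even with ubiquitin tagging. That calls for tethering peptide, β2m and heavy chain into a single-chain trimer.

Finally, the TCR must recognize the folded product, which tethering does not guarantee. With mouse β2m and either Y84A or the Y84C disulfide trap, this chimera can leave proven T cells completely unresponsive. Mouse β2m might destabilize the human domains, or the substitutions might disturb presentation, so avoid both.

1. Join the human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature **human β2m**, a 20-residue glycine-serine linker and the membrane-anchored chimera. **Keep Y84 and add H74L** (mature numbering), which reportedly stabilizes peptide binding. Make an irrelevant-epitope counterpart.
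2. Verify the T cells on pulsed cells carrying untethered heavy chain, with IFN-γ pretreatment if HLA is low.
3. Stain for surface human β2m, then measure killing and cytokines against both trimers, including undiluted supernatant.
4. If recognition is absent, alter β2m species and groove residues independently, selecting by specific response.
5. Test a nearly nonbinding TCR on this line, since abundant antigen can flatter weak receptors and blur your ranking.
6. Compare engineered and parental tumor growth in the transgenic mice, so that rejection cannot pass for efficacy.

Only then rank the receptors. This design's support covers one epitope and one TCR family, and which change restores recognition is unknown, so these checks must establish it for MAGE-A4. Test the winner separately against naturally processed antigen.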